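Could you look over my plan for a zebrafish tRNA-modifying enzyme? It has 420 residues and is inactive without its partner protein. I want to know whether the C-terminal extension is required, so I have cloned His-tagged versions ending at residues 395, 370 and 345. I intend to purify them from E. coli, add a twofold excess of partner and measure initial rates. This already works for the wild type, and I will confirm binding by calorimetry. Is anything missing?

Yes, you should also co-express all three truncations and the wild type with the partner. A truncation may need its partner as a chaperone during synthesis, and otherwise end up inactive while still binding. Your wild-type check and calorimetry would both miss that.

Isolate unaggregated complexes, match enzyme concentrations, saturate with partner and compare each with wild type prepared likewise. Call the extension required only if both routes fail despite a soluble complex forming. If only co-expression works, catalysis doesn't need it. How often this happens is unknown, so test every truncation.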